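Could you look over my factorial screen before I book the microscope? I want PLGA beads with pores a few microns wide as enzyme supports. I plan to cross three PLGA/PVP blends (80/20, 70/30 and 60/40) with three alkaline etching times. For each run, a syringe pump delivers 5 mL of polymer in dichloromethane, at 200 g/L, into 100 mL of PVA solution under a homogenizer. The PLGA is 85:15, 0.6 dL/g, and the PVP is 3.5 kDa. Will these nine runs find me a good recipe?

They may not, because all nine share an oil-to-water ratio of 5% v/v. With an 80/20 blend, expect micron-scale pores only around 2–2.5%, and small pores or none from 3% upward. Settle that ratio before running the screen.

Avoid cutting the oil until the bath can dissolve all the dichloromethane. Saturation is roughly 1–1.5%, and the useful window lies somewhat above it. At 1%, pores stay submicron.

1. Prepare an 80/20 stock containing 160 mg of PLGA and 40 mg of PVP per milliliter of dichloromethane.
2. Set the pump to deliver 1.5, 2.0, 2.5 and 3.0 mL into separate 100 mL baths of 0.5% w/v PVA.
3. Homogenize each for one minute at a single speed between 10,000 and 13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
5. Confirm PVP removal by FTIR, and measure pores by SEM on several beads from each bath.
6. Fix the ratio at the best value, probably near 2%, and then vary the blend. More PVP should give larger pores.
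7. Add etching last. Use 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, then dilute fiftyfold in water. Five minutes can destroy the cores, and etching will not reliably make up for a wrong ratio.

The four preliminary batches matter most. Fine pores occur on both sides of the window, so one image cannot tell you which way to move. The window also rests on limited imaging evidence, and these batches will locate it on your equipment. Repeat them if you later change polymer grade, concentration, mixing or evaporation conditions.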